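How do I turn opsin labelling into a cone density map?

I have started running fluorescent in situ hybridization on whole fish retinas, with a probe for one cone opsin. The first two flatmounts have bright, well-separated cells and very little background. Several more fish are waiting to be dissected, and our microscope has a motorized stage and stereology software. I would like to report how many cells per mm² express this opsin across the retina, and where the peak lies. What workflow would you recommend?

Most people would count the fluorescent cells and draw contours. That can give low densities and a misplaced peak, apparently because hybridization strips photoreceptors off unevenly. The survivors may label beautifully, and neither extra sampling nor a shrinkage correction brings back the rest. If your opsin belongs to a cone type you can recognize by shape, use the probe to identify that type and take the numbers from an unhybridized retina.

1. Mark the orientation of both eyes of each remaining fish. Hybridize one, and simply fix the other.
2. Compare fluorescence with brightfield throughout the hybridized retina. In intact patches, record which cone type labels and what fraction is positive.
3. Mount the unhybridized retina photoreceptor side up. With an optical fractionator, count single cones and double-cone pairs separately at about 200 systematic random sites. Aim for a coefficient of error below 0.1, and tighten the grid near peaks.
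4. Divide each count by the frame area in mm². If virtually every pair has one positive member, pair density is your answer. Counting both members would double it.
5. For partial expression, you can multiply pair density by the mean positive members per intact pair in the matching region of the other eye. This is untested, and assumes mirror-image eyes and truly negative unlabelled cells.
6. Smooth with a Gaussian kernel matched to the grid spacing, and read off the peaks.
7. Check that a square mosaic gives about two pairs per single cone, and inspect dips in brightfield.

Evidence on the shortfall is limited and there is no general correction factor, so divide labelled by morphological density in each region. For an opsin expressed throughout its cone type, values below one suggest loss or failed labelling, although shrinkage can hide both.

If the opsin occupies only a subset of identical-looking cones, map the label itself in several fish and report the densities as probable underestimates. Plot very rare cells individually.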